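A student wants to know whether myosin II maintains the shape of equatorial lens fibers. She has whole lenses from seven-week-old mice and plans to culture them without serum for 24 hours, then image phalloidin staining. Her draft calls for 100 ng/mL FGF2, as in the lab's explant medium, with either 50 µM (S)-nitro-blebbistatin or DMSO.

**1. How much FGF2 should she use, and why?**

She should give both groups 1 ng/mL, which is 10 µL of a 1 µg/mL stock per 10 mL. Explant medium is meant to induce differentiation, and maintaining an intact lens takes about a hundredth as much. Even 5–25 ng/mL further suppresses basal protrusions and crowds the tips, which could hide a drug effect. Omitting FGF2 produces extra protrusions and stress fibers.

**2. Is her inhibitor dose suitable?**

It is too high, because fibers look abnormal at 50 µM and she could mistake toxicity for a role of myosin. She should start at 40 µM, confirm that it is tolerated in her medium, and match DMSO at 0.2% or less. Shorter fibers with apically displaced nuclei indicate that inhibition worked.

**3. How can she verify her controls?**

These doses rest on limited, mostly qualitative evidence, so she should align images of vehicle and freshly fixed lenses at the equatorial fulcrum. Both should show smooth hexagonal bases on the youngest fibers and lamellipodia farther back. If they differ, she should try 0, 0.5, 1 and 5 ng/mL and keep the closest match.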